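A full day in collagenase sounds like the end of any collagen signal. Yet when the thin protein sheets beneath tissues are dissolved with this enzyme and then trypsin, collagen IV remains prominent in the mass spectrometer. Its resistant tips probably supply the peptides.

Flow cytometry offers a similar surprise. Tuberculosis cells loaded with dyes that report enzyme activity and membrane damage retain both readouts after formaldehyde fixation, though the reason is unknown. In either field, someone who judged the signal by the severity of the treatment would expect far too little.

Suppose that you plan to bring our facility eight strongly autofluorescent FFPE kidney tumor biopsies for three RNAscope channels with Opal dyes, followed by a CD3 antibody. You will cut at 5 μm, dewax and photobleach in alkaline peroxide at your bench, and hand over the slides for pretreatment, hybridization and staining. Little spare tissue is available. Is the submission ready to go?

We would query any sequence that puts harsh chemistry first to keep it off the labels, since the part that generates signal may not need sparing. Here that part is the assembled amplification tree, which, like the collagen peptides and bacterial stains, remains detectable. Unlike those stains, however, your dyes may not survive, so bleaching last is risky too. Bleaching first impairs staining, probably through RNA breakdown, and would spend your biopsies on undercounts.

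Ask us to bleach after hybridization and AMP1–3, before the first HRP reagent and fluorophore. We use fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS for 30 minutes on a white lightbox, then rinse thoroughly. Because support for this order is qualitative, send expendable sections of similar tumor first, for PPIB and dapB with and without bleach. Background should drop, PPIB counts should hold and dapB should stay blank. If counts fall, we will shorten the exposure.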